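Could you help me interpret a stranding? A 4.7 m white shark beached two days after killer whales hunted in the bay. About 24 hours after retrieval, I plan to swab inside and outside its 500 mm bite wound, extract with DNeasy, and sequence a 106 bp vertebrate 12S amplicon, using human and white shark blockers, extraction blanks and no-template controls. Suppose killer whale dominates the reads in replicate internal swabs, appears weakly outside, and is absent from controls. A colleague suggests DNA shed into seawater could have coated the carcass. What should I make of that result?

If I imagine naming the wrong biter despite clean controls, I have to look at what happened before swabbing. Extraction blanks and no-template controls cover the laboratory, but they cannot see DNA that arrived in the sea, which is your colleague's point.

For seawater to explain the result, dilute killer whale DNA would have to persist through a couple of days of mixing and decay, collect preferentially inside the wound, and outnumber DNA from the local fish and from the real biter. A swab holds very little water, and a general coating should give a mixture of species on both surfaces. Torn tissue could retain DNA better than exposed skin, and read proportions can exaggerate a tiny amount of template, so I wouldn't rely on the contrast alone. But retention wouldn't favour killer whale over other species, and chance amplification wouldn't pick the same winner in replicate swabs. Direct contact with a mouth explains the pattern much more easily, including the weak signal outside.

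The other way I could go wrong is by equating a bite with a kill. DNA cannot tell me whether the shark was alive when bitten, and a killer whale could have fed on a carcass. With hunting seen in the bay two days earlier, I think that is the less likely story, although it takes a necropsy to address it.

I would read the result as strong evidence that a killer whale bit this shark, most probably during predation, with seawater coating an unlikely explanation. The 500 mm wound and the sightings fit that reading. While you have the carcass, record the tooth marks, any bleeding into the wound margins and whether the liver is missing, since these will help you take the conclusion from who bit it to how it died.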